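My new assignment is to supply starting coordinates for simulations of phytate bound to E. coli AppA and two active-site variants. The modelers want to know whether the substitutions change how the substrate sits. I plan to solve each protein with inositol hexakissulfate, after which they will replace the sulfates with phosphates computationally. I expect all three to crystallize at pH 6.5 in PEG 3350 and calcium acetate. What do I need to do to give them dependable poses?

Every simulation will inherit my ligand placement, so I first need occupied sites. Simply adding this inhibitor to pH 6.5 crystals gives no density for it, and cocrystallization fails too. Poor affinity is the probable cause, since inhibition in acetate at pH 5.5 is already some hundredfold weaker than in glycine at pH 3.0. Buffer, calcium and the amount of ligand may play a part as well. I could easily blame a mutation for a vacancy that the wild type would share.

The pH 3.0 soak works for AppA and several active-site variants, so I will go straight to it and leave the growth conditions alone.

On harvest day I will warm a 30 mM inhibitor stock to 42 °C and dilute it to 9 mM in a fresh solution with final concentrations of 0.6 M glycine pH 3.0, 20% PEG 3350 and 20% glycerol. Calcium acetate stays out. Each crystal gets 10–25 minutes at 16 °C.

Next comes the cryoprotectant, with 22% PEG 3350 and 30% glycerol but identical pH, glycine and inhibitor. I do not want to undo the binding conditions just before cooling. I will take test images and keep spare crystals, so that I can try less time or intermediate pH steps if the spots worsen.

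For each protein I will calculate an omit map and look for the complete molecule. The axial sulfate is my landmark for orientation, which matters because a misrotated ring would put the wrong phosphate at the catalytic position in the simulation. A solitary tetrahedral feature is more likely free phosphate or sulfate, and I will not build a ring around it.

I will put all three proteins through the same acidic treatment and hand over only poses supported by whole-ligand density, with the soak pH stated alongside the coordinates.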